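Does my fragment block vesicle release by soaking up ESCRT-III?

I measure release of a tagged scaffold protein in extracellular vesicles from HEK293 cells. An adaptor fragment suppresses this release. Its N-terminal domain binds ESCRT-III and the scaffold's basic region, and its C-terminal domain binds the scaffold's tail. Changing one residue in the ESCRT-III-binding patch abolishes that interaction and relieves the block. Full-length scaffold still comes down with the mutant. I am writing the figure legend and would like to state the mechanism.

Try a tailless scaffold before you write that legend. Your mutation lies in the domain that also recognizes the basic region. If it broke that contact, the tail could still deliver a convincing full-length band.

Run wild-type and mutant fragments, exactly as used for release, against tailless, basic-region-deleted and full-length scaffold. Do not substitute the isolated N-terminal domain, which may tolerate the change differently. If both contacts hold up separately, a role for ESCRT-III binding is supported. If only the wild type recovers tailless scaffold, write: "The mutation restored release but impaired association with both ESCRT-III and the basic region, so either or both may be needed for inhibition."

Soaking up ESCRT-III is a further claim. Disable the fragment's tail-binding site to see whether that contact is dispensable, and look for truncations that inhibit without binding ESCRT-III, which would argue against simple titration. Then ask whether scaffold lacking the basic region escapes inhibition, provided its baseline release is measurable. General depletion should also affect an unrelated particle that needs the same machinery, so include one.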